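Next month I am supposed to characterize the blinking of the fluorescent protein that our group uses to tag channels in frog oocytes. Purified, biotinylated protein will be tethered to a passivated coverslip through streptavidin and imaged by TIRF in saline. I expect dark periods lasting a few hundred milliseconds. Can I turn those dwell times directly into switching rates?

The important detail is that these molecules are purified and attached to the coverslip, with no cell around them. Slow TIRF signals deserve suspicion when they come from the underside of a peeled, voltage-clamped oocyte on bare glass. That membrane charges slowly, so its proteins appear to respond late. For that preparation I would coat the glass with polyethylenimine, use long steps and check charging optically before believing fast rates.

My sample has no membrane to charge. Sharing a tag and a microscope with the oocyte work gives me no reason to add that coating or run a voltage dye.

I'll tether the protein sparsely, use frames much shorter than the expected dark periods and keep illumination constant, since blinking can depend on intensity. Then I'll subtract background, assign bright and dark states and fit their dwell-time distributions, allowing for bleaching and missed brief events. For a single exponential, the exit rate is the reciprocal of the fitted lifetime. I'll report these as the protein's switching rates under our imaging conditions.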